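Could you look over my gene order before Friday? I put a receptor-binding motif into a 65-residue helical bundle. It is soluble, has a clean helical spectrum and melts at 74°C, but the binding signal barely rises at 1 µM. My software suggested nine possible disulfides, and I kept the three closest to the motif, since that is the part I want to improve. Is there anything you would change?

Yes, I would spread those three across the bundle. Keep one near the graft junctions and one tying the motif to the remaining helix. Use the third to join the far ends of the helices entering and leaving the motif, entirely within the scaffold. Look for Cβ separations of about 3.5–4.5 Å and χ3 near ±90°, sparing receptor contacts and motif-shaping residues.

Your shortlist assumes that a folded scaffold is already correctly arranged. However, a protein melting at 74°C can still have displaced helices. They behave like stiff rods, so fastening their distant ends could move the motif into its binding position. That kind of bond can strengthen binding more than tenfold and outperform the closer ones. There is too little evidence to say it usually wins, but it deserves a construct.

Run all three against the parent. Scout from 5 nM to 50 µM, then build a twofold series around each estimated KD, leaving time for slow dissociation. Rule out covalent dimers on a nonreducing gel, and pick by affinity and off-rate.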